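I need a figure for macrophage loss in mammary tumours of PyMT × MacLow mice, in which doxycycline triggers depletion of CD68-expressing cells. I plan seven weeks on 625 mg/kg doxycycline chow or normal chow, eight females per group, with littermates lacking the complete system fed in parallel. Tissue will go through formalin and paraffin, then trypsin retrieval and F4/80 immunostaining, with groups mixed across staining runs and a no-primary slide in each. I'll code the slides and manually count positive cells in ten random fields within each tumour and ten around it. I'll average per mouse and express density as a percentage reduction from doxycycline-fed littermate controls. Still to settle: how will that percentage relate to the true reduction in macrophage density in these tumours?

The percentage is 100 × (1 − depleted density ÷ control density), so any constant fraction of cells missed through sectioning or imperfect retrieval cancels. Mixing groups across runs and coding the slides keeps those losses comparable. Using doxycycline-fed littermates as the denominator also accounts for effects of the drug itself.

Depletion depends on CD68, whereas counting depends on F4/80. That would distort the figure if a large share of the macrophages carried only one marker and were lost at a different rate. In mouse mammary tumours, however, the two mark largely the same cells. F4/80 intensity varies, but a manual count includes both moderately and strongly stained cells. The minor populations that differ, such as newly arrived monocytes and eosinophils, should shift the estimate only modestly. Macrophages that escape depletion will still stain with F4/80 and be counted as survivors, as they should be.

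Ten random fields per region give a reasonable mean for each mouse, and the eight mice per group determine the confidence interval. The counts within and around the tumour should be reported separately, since depletion may differ between them.

The measured percentage should therefore be a fair estimate of the true reduction in macrophage density at seven weeks, within sampling error and with no marker correction needed. A fall from 100 to 40 cells per field can be reported as a reduction of about 60%.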